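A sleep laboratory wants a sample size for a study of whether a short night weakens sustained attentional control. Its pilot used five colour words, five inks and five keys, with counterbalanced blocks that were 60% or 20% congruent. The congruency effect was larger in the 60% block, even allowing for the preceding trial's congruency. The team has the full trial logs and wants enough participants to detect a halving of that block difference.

The calculation assumes that the difference measures control, so first derive what memory alone would produce. A word retrieves the response from its latest showing, saving b milliseconds if that response is needed again. That showing usually lies beyond the reach of previous-trial covariates.

With congruent proportion p, a congruent trial matches with probability p. An incongruent trial needs one particular ink among four, giving (1 − p)/4. The gaps are 0.6 − 0.1 = 0.5 and 0.2 − 0.2 = 0, so retrieval yields a block difference of b/2.

Before exclusions, find each word's latest showing within participant and block. Code `match` as +0.5 if that response is required now, and −0.5 otherwise. Drop first showings and trials with current, preceding or latest-showing errors. On the remaining trials, fit multilevel `cong * block_type` models with and without `match`. Published findings conflict, so check whether the interaction falls by about b/2.

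If it vanishes, the pilot supplies no control effect to halve. Any remainder could also be contingency learning. Base the sample size on a pilot with unbiased diagnostic items.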